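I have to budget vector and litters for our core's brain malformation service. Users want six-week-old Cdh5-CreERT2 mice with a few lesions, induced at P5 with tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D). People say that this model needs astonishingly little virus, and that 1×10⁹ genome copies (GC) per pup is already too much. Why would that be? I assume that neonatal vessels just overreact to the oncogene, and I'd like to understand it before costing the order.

Neonatal vessels may be unusually responsive, but that part is conjecture. What I can budget on is that more mutant vector means more lesions and more deaths. A dose of 1×10⁹ GC gives dozens and shortens survival, whereas 3×10⁷ GC gives about two in mice that reach adulthood. A hundred pups therefore need only 3×10⁹ GC before handling losses. I'll cost the service at 3×10⁷ GC per pup, plus two pilot litters per lot and spares for threefold adjustments until most mice reach P42 with one to three lesions across the brain.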